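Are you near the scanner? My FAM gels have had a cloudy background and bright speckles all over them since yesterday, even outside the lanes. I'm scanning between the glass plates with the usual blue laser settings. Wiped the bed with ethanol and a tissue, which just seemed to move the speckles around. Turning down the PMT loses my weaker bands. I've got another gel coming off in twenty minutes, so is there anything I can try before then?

I can't come and look, but my best bet is lint or dust for the speckles and a dried film for the haze. Tissues shed fluorescent fibres, and ethanol can smear residue or marker ink around. Since wiping moved the speckles, start with the bed.

Scan it empty at your usual PMT setting, using a coarse pixel size for speed, then add a spare pair of plates and scan again.

- If the empty bed is dirty, put on fresh powder-free gloves and clean it with distilled water, then 70% ethanol, then water again. Use lint-free optical wipes, one stroke per clean face, and rescan once dry.
- If the plates bring the background with them, suspect detergent, paper towel fibres or dried buffer. Wash with warm water and a little nonfluorescent detergent, rinse thoroughly with distilled water and dry with the same wipes.
- If both are clean, suspect dried urea or buffer on the plates after running, or contamination in the gel itself. Should rinsing not cure it, make fresh buffer and filter fresh gel mix at 0.22 µm for the next casting. Check whether any bottle changed yesterday, or someone used your equipment with SYBR stain.

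When this gel comes off, rinse the outsides of the plates well, remove any pen marks and dry them completely. Keep your usual PMT voltage and check that the focus is set for plates (typically +3 mm on a Typhoon with that option), since someone may have changed it.

If it still looks bad, take the gel out, rinse it briefly in water and lay it directly on the clean, slightly wet bed, if your scanner allows wet gels. Switch the focus to the platen and scan promptly, before short oligos diffuse. If the bed itself stays cloudy, use another imager with blue excitation today and ask whoever looks after the scanner to check the underside of the glass and the optics.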